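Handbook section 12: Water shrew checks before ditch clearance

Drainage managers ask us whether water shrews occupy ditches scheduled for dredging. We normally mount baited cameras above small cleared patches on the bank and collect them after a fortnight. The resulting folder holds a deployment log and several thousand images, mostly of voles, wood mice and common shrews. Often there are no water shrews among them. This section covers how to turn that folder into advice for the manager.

1. Obtain a water shrew detection rate for our exact setup from ditches known to be occupied. Pictures of other animals, even related shrews, cannot show that the target approaches a station. Baited white-flash cameras pointing downward can record other small mammals freely while detecting resident Julia Creek dunnarts at roughly a tenth of the box-trap rate. Experience differs among labs, and cameras are better for many species, so check this for water shrews.

2. If no suitable data exist, alternate cameras and licensed live trapping on the same occupied banks. Remove camera bait while trapping so that it does not compete with the traps.

3. Calculate p for each method as independent detections divided by working trap-nights. Require ten-minute gaps between camera events, because one visit can produce many photographs.

4. Calculate P = 1 − (1 − p)^n, where n is the working effort at the client's ditch. This is the chance of detecting a comparable population at least once. To reach a chosen probability C, allow ln(1 − C)/ln(1 − p) trap-nights.

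5. Recalculate with the Poisson 95% limits on the event count, because a rate based on a few visits can be wrong several times over. Recalculate with uncertain shrew images included too, to see whether identification changes the advice.

6. Spread effort across banks and sessions. The formula assumes constant, independent detection, so returning individuals, patchy occupation or a thinner population will make it too hopeful.

7. Check how often other animals filled traps or triggered cameras. A trap holding a vole is unavailable to a shrew, so abundant rodents may change which method works best.

8. State P beside every negative result. If it is low, write "inconclusive" and recommend the stronger method. Do not write "absent" or "scarce", because the manager may dredge on the strength of either word.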